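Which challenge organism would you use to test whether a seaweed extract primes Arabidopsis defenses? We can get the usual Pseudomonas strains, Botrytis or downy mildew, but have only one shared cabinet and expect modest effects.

I'd use Pseudomonas syringae pv. tomato DC3000, because colony counts can resolve modest effects and it won't spread spores through a shared cabinet.

- Treat four-week-old plants with extract or a matched blank two days before challenge. Include BTH as a positive control.
- Spray at OD600 0.05 to 0.1 in 10 mM MgCl2 with 0.02% Silwet L-77, cover, and count on day 3.
- Randomise 10 to 12 plants per treatment and run three independent experiments.

If spraying is too variable, infiltrate at OD600 0.0002, though this bypasses stomatal defence. Botrytis is better if you suspect jasmonate signalling, while downy mildew needs cool, humid conditions that are awkward to share.

DC3000's coronatine dampens salicylic acid defences and might hide modest protection. This masking isn't universal, so if counts are equal, check by infiltrating a coronatine-deficient mutant alongside DC3000.

Check that the extract doesn't inhibit DC3000 directly. To claim priming, also show faster or stronger PR1 induction after challenge.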